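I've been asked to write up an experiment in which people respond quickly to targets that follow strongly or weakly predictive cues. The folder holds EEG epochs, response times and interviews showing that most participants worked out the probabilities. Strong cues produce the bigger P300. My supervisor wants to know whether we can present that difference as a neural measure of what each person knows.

Knowing a rule doesn't guarantee using it every time, and this wave may grow only when someone prepares. I need two contrasts before calling it knowledge.

First, I'll compare strong and weak cues on within-person pairs whose response times agree to 5, 10 or 15 ms. Second, I'll compare the quickest and slowest thirds of strong-cue trials. If the enhancement is missing from the first and restored in the second, I'll call it cue use and rely on the interviews for knowledge. The literature is inconsistent, so I must see what our own data do.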